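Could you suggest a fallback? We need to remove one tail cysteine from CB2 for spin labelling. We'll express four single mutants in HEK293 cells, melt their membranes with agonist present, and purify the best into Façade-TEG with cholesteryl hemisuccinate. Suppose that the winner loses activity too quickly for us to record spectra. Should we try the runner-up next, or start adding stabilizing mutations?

Both options rely on an order established in one environment to choose a protein for another. Stability depends on a molecule's surroundings as well as its sequence, so a change that costs nothing in one setting can be expensive elsewhere, and the reverse.

Your order comes from a bilayer, but your spectra will come from micelles. The winner may have lost something that it needs only after extraction, and you could spend months repairing it while a usable construct sits at the bottom of the list.

CB2 rankings can reverse in just this way. Replacing the palmitoylated helix 8 cysteine looks harmless in membranes but badly destabilizes the purified receptor, possibly because palmitate anchors the tail in the micelle. Replacing a nearby cysteine looks damaging in membranes yet barely matters in detergent.

So go back to every functional mutant, including the worst melter. Purify a little of each, plus wild type, into your final detergent with matched agonist and cholesteryl hemisuccinate. Heat at 40–42 °C, adjusting until wild type decays measurably, and move timed aliquots onto ice. Measure G protein activation, subtract background, and divide by the starting activity. Also locate the palmitate by tandem mass spectrometry, without reduction or alkylation. Keep that cysteine, and let the detergent curves decide which other one goes.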